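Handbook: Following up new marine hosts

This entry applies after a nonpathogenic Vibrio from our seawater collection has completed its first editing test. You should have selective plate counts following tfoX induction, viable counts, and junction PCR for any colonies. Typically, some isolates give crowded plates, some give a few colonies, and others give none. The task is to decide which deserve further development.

1. **Test tfoX with qstR before rejecting a weak isolate or deleting dns.** Uptake and integration require both regulators, and native qstR often depends on quorum signaling. TfoX alone can understate capacity by two orders of magnitude. Removing a nuclease does not supply missing machinery.

2. Build one inducible operon with tfoX followed by qstR. Another Vibrio's genes may serve. Both are needed because qstR alone yields very few transformants.

3. Run empty vector, tfoX and the dual construct in every isolate and a proven host. Add 300 ng of donor with matching 3 kb homology arms, so donor differences do not distort the ranking.

4. Express results as resistant colonies per viable cell. Compare replicates logarithmically because the effects are fold changes. Enter blank plates as below the reciprocal of viable cells screened.

5. Judge each response against its baseline. Rare, confirmed colonies offer the best prospect, and a large rise implies limiting QstR without proving it. Efficient hosts have little to gain. Do not count on reviving negative ones.

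6. Check persistently weak isolates with a LuxR-responsive fluorescent reporter, since intact genes do not guarantee working quorum sensing. If dense cultures are dim, try deleting luxO instead of relying on spent medium. Do not expect the deletion to help bright cultures. Retest growth and production afterward because LuxO affects many genes.

7. Measure competence transcripts in induced and uninduced samples of remaining failures. Widespread lack of induction suggests a deeper defect, so choose another host. If induction is normal, examine donor loss to Dns, which extra QstR may not overcome.

8. Score an unselected second edit under the best condition before approving multiplex use, because single-marker frequency cannot establish that ability.

These rescues are not known to be general and have not been ranked against dns deletion. Approve each isolate on its own counts.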